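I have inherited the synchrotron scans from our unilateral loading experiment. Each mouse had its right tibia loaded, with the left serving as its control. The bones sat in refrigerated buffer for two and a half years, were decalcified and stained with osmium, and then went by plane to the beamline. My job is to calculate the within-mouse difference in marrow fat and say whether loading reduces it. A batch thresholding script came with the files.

Pairing takes care of differences between mice, but I still need each bone to have kept its contents. After years in buffer and a flight, the proximal wall may have split and let marrow out. The script would read that as leanness, however fine the voxels. A breached loaded bone would mimic a response, while a breached control could erase one. Dividing by marrow volume won't rescue me, since the emptied space still counts.

So I will hide the side labels, set the contrast to show the faint cortex, and page through the cross-sections before interpolating any outlines. A split wall with absent or escaping marrow gets scored as ruptured. I can't take comfort from bright distal ends, because those survive proximal loss.

Next I will count ruptures by side and compare damaged with intact bones, region by region, within sex and loading condition. My proximal and total differences will come from pairs with two intact tibiae. Other pairs can contribute distally if that region is undamaged and the values agree. I will log storage and travel too, though neither is a proven cause.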